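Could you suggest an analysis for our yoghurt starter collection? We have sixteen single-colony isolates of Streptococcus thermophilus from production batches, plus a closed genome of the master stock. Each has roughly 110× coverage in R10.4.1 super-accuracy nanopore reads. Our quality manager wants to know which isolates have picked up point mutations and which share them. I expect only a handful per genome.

Well-supported SNPs in nanopore reads sometimes get labelled heterozygous by Clair3, whose `--haploid_precise` setting then removes them without warning. A changed starter could therefore look unchanged, even after rechecking every reported position.

Map to your master genome, call with both Clair3 and PACU, and count bases in all sixteen isolates at every filtered site either proposes. Restore heterozygous calls only with PACU and read support, since wholesale acceptance mostly adds errors. Leave repeats unmasked where alignment is unique and coverage normal. Performance varies by species, so verify several isolates with Illumina and test uncertain groupings using polished assemblies.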